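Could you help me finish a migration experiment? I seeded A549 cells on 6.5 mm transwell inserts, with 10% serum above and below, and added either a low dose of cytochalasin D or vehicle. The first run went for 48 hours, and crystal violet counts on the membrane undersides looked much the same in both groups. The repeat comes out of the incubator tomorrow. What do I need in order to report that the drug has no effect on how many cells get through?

Keep tomorrow's lower wells. In long assays with serum on both sides, cells can cross and then drop off. An actin drug may increase that loss while membrane counts stay level.

Lift the inserts gently and stain as before. Pellet the lower medium and count viable cells, then fix the floor with 70% ethanol and count eight random fields. Scale each surface to a total by multiplying mean cells per field by surface area over field area. Report underside and lower-well totals separately, and compare their sum between groups, checking division and viability before attributing any difference to crossing.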